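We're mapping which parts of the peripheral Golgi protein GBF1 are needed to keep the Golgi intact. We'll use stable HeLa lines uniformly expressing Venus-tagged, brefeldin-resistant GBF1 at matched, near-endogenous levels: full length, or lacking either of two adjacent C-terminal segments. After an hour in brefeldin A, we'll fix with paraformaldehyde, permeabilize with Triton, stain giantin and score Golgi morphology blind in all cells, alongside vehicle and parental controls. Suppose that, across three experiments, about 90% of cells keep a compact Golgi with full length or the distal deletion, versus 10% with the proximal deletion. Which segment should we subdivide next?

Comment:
Our reading depends on brefeldin leaving the introduced protein to do the work, so we should first ask whether endogenous GBF1 is really out of action. An hour is normally ample to disperse the HeLa Golgi, and the parental cells test that directly. The collapse in the proximal deletion line also argues that the drug is working. Brefeldin inhibits the BIG exchange factors too, but that applies equally to every line, and full-length rescue shows that it doesn't prevent a compact giantin pattern.

Could giantin be misleading us? Some Golgi matrix proteins remain in scattered remnants after brefeldin, but giantin is membrane anchored and largely redistributes toward the ER, and neither pattern resembles a compact Golgi. Fixation and Triton might alter how much peripheral GBF1 we see on membranes, an effect on which labs' results differ, but one that would matter if we selected cells by their Venus signal. We score every cell blind, though, in uniform lines with matched expression, so neither selection nor abundance plausibly explains 90% against 10% three times over.

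We might also wonder whether the distal deletion borrows its missing segment by pairing with endogenous GBF1, which is inhibited but still present. That is conceivable, since the protein dimerizes through its N-terminal region, and it means our conclusion concerns acute maintenance in these cells. It gives us no reason to subdivide the distal segment, however, because there is no defect there for this assay to map.

Finally, losing the proximal segment could disturb folding or domain spacing rather than remove a particular binding surface. Matched levels argue against gross instability without excluding a subtler structural effect. Yet smaller deletions are just how we would begin to separate those possibilities, and we don't need to know whether targeting or catalysis fails before making them.

So we subdivide the proximal segment, keeping the same assay and controls. With a gap that large and reproducible, and a neighboring deletion that rescues fully, we can be very sure it is the right place to look.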